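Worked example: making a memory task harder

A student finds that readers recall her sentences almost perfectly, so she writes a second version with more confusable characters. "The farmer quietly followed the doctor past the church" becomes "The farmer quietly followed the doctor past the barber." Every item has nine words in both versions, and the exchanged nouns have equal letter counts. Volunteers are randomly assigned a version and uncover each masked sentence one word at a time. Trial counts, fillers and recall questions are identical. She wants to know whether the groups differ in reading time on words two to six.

In moving-window reading, the time spent on a word can depend on the length of the whole sentence. Adding material can shorten times on unchanged words by roughly a quarter, even if it mostly follows them and makes recall harder. One untested explanation is that readers see a longer mask and allow less time per word. Whenever materials are revised to increase difficulty, therefore, begin by counting the words.

Here both versions have nine words, and even their masks are identical. Length cannot produce a group difference, so the ordinary comparison is appropriate and no extra control group is needed.

Code the original version as −0.5 and the confusable version as +0.5, and standardize trial number. On words two to six, fit log(RT) ~ version * trial + (1 | participant) + (1 | item), adding the random slopes that the data support. Convert the version coefficient b to a percentage with 100 × (exp(b) − 1). The student can report this, with its confidence interval, as the effect of her revision.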